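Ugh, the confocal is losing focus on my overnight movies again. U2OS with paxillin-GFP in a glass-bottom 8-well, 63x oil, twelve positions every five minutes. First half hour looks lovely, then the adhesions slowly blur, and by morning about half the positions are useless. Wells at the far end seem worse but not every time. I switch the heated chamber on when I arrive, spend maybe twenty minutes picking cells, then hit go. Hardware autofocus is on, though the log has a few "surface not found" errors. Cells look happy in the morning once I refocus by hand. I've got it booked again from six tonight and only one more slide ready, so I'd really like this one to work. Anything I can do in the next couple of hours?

This is most likely thermal drift, with thinning oil making the autofocus lose the surface. Switch the chamber on now if you can, since the stage and objective need two to three hours.

- Warm the oil and holder too, using 37°C oil if available.
- Clean the glass, spread oil under every well you'll visit, and clamp the slide flat.
- Let it settle on the stage with CO2 for 30 to 45 minutes before setting each position's focus and offset.
- Keep positions in neighbouring wells, slow the stage, and autofocus at every position.

Watch the first hour. If everything drifts together, wait and refocus. If only distant positions fail, check oil and tilt, or drop them. As insurance, take five slices 0.7 µm apart at low laser power.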